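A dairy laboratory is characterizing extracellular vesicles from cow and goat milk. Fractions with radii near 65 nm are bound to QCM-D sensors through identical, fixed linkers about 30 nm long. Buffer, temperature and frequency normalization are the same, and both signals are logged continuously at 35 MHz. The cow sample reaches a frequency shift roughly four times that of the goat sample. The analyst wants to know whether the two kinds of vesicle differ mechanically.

**Question 1. If the vesicles were mechanically identical, would their ratios ΔD/|Δf| agree?**

They would not. Particles raised on linkers remain coupled through the surrounding fluid even when widely spaced. Their frequency shift is linear in coverage, whereas their dissipation follows approximately coverage^0.85. The ratio thus goes as |Δf|^−0.15, and the goat value would be higher by a factor of 4^0.15, or a little over 20%, through lower binding alone. Projecting each trace linearly to zero would leave nearly as much bias, because there is no observable plateau to project toward. Such intercepts should be kept for particles adsorbed straight onto a surface.

**Question 2. What should the analyst calculate, and how?**

She should find a in ΔD = a|Δf|^β, using a single β for both milks. First she zeros the signals after linker deposition, just ahead of vesicle binding. She takes each trace from where both channels stand clear of noise and drift until binding levels off, and bins it so that the final stretch is not overweighted. Next she regresses ln ΔD on ln |Δf|, expecting a straight line of slope close to 0.85. She adopts β = 0.85 unless both samples favor another value, and obtains ln a as the mean of ln ΔD − β ln |Δf|. She records a together with β, the range and the units, such as 10⁻⁶ for ΔD and Hz for Δf.

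**Question 3. What must hold before she interprets a difference?**

A plot of ΔD/|Δf|^β against |Δf| should be horizontal, and restricting the cow data to the goat sample's range should leave a unchanged. If the samples need different exponents, she must set the prefactors aside and read ΔD at one common |Δf|. A higher a means greater dissipation for the same shift. Bigger particles and longer linkers also raise it, and the medium affects it, so it can suggest a mechanical difference only because these were matched. Even then, it is a comparative index and does not give an elastic modulus.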